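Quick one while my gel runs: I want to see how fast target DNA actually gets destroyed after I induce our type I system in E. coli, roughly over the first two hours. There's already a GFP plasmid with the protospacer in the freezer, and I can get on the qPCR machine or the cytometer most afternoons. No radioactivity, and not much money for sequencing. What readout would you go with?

I'd use qPCR, since it measures the DNA itself. GFP is stable and fades mainly by dilution, so the cytometer would lag well behind plasmid destruction.

Design three amplicons of about 100 to 150 bp: one spanning the protospacer, one a couple of kilobases away to follow wider degradation, and a single-copy chromosomal reference. Grow three cultures to an OD600 of about 0.3, wash out the target plasmid's antibiotic, and induce. Sample at 0, 10, 20, 30, 45, 60, 90 and 120 minutes, with a non-targeting control alongside.

Put 100 µl samples straight at 95°C for ten minutes so degradation stops, then freeze them until the machine is free. Use 2 µl of a 1:50 dilution per SYBR reaction, checking primer efficiencies on a dilution series. Plot the plasmid to chromosome ratio relative to time zero and the control. Record OD too, because loss faster than growth can dilute the plasmid indicates real destruction.

Use fresh transformants and keep the system repressed beforehand (0.2% glucose for arabinose or lac promoters, washed out at induction), since leaky expression selects escapers.

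For a cheap cross-check, plate on repressing medium with and without the antibiotic. Save the cytometer for later time points, when it can show whether a subpopulation escapes.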